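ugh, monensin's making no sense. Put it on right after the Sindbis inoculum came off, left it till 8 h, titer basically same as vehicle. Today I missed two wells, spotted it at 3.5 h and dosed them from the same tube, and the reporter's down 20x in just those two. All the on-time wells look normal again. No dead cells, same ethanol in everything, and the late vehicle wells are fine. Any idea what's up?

My best bet is that the timing really matters. A drug that neutralizes acidic compartments can do little when present from the start, yet hit hard when first added during exponential growth. Cells may compensate during long exposure, or the abrupt pH shift may itself do damage, so your normal 8 h titers don't show that acidification is dispensable. This isn't established for monensin and Sindbis, though, and two accidental wells need repeating.

Next, the on-time wells may not be getting, or keeping, the full dose. A wash or medium change after dosing would remove it, and if you premix it in medium for the on-time wells but spiked the late ones directly, it could be precipitating or sticking to the tube or reservoir. The fix is to add ethanol stock straight into the final medium in each well and mix immediately. Those two wells may also have missed something else, such as their full inoculum or prompt refeeding, which the late vehicle wells wouldn't control for.

One plate should separate these. In triplicate, with matched vehicle, run your usual on-time method, a direct spike at 0 h, a direct spike at 3.5 h, and a spike at both times. Use your current concentration, plus 1 and 10 µM if there's room. If the early spike works, it was delivery. If the late spike fails, those two wells were probably a handling accident. If late and double dosing both work, the early drug may be getting lost or falling short. If only the late dose works, early exposure is protecting the cells.

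If timing holds up, add it hourly across your single-cycle growth curve and harvest together, since the window can be narrow. Before blaming pH, repeat with bafilomycin and check viral protein synthesis, as monensin also shifts sodium and potassium. Compare LysoTracker staining at about 4 h too, since reacidification only in the on-time wells would support compensation.

Measure titer and reporter from the same wells, since your 20x is so far only a reporter result. Monensin mainly blocks Sindbis glycoprotein transport and release, so I'd expect titer to fall more than an intracellular reporter. If yours is secreted, assay the lysate too. Also wash three times after adsorption and titer a time-zero sample, because leftover inoculum can hide a drop at 8 h.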